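The steps that make a specimen readable can also write something into it, and I'd like you to have an example in mind. One chromosome stain depends on an enzyme removing only a labeled DNA strand. Fix fly testes in strong acid, and signal appears even in unlabeled tissue, probably because the acid breaks DNA. The preparation imitates the biology. Now to your proposal.

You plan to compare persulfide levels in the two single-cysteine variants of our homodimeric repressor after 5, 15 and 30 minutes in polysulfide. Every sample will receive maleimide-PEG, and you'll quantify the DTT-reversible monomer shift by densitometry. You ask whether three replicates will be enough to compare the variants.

Every replicate passes through the same reactive step, so anything it creates will be reproduced too. Your label, like that fixative, can generate the signal being scored. Polysulfide can leave a variant entirely as covalent dimer, which labeling turns into PEGylated monomer, probably by opening a sulfur bridge. Two variants with very different amounts of free persulfide could then look identical, with tight error bars.

Your shift supports sulfur incorporation, but the earlier form must be established without label. Before settling on replicates, run one pilot with three aliquots per variant and time: unlabeled, 1–5 mM maleimide-PEG, and label followed by excess DTT. Use non-reducing gels and don't boil. Keep the unlabeled lane in every later replicate, and wherever it shows dimer, report that fraction as crosslinked protein.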